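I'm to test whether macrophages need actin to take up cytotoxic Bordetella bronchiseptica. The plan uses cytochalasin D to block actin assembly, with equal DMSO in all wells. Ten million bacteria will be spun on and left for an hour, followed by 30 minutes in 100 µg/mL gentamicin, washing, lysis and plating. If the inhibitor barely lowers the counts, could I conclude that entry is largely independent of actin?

Solvent effects are the obvious objection, but the DMSO is matched.

I'm less comfortable with calling everything I recover internal. Material that merely sticks gets collected too, and dominates when the real yield is small. Chemists meet this with the brain pigment neuromelanin, which dissolves so poorly that loosely held contaminants stand out in its spectrum and pass for components.

My contaminants would be surface bacteria that outlive the gentamicin. Real recovery may be only 0.01% of input, so I could block entry completely, see little change, and invent an actin-independent route.

I couldn't draw that conclusion yet. This species can require around 1 mg/mL in half an hour, ten times the enteric dose, though isolates may differ. I'll try 0.25, 0.5, 1 and 2 mg/mL on the full inoculum without cells, wash, plate everything, and use the lowest reproducibly sterilising dose. I'll also drop the spin, so that damaged macrophages don't admit drug and depress my control counts.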